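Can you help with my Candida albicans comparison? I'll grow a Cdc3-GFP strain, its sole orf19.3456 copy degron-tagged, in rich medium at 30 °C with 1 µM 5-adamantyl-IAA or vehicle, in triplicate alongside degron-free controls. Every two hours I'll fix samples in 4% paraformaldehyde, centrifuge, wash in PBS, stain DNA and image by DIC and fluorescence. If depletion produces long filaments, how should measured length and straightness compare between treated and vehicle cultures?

Rich medium at 30 °C should keep vehicle cultures mainly as budding yeast, roughly 5–7 µm long. Auxin itself is unlikely to cause substantial filamentation at 1 µM, and the degron-free controls will check that.

The more consequential issue is that preparation affects the two shapes unequally. Compact yeast tolerate pelleting and resuspension, whereas long, slender filaments tangle, bend and kink, particularly if depletion also impairs septation. Paraformaldehyde crosslinks proteins but does not make the wall immune to buckling. Even one sharp fold can greatly reduce the ratio of end-to-end distance to contour length, so modest damage is enough to distort straightness. Clumping or breakage would also remove the longest filaments from measurement, although hardly enough to erase a severalfold length difference. Controls that remain yeast cannot reveal these effects.

Treated cells should therefore measure progressively longer, but also less straight, with bends and kinks that probably arise substantially from centrifugation and washing. That crookedness should not be read as a growth-direction defect caused by depletion. Trace length along the filament, and measure straightness in unspun samples transferred with wide-bore tips or, preferably, in cells grown and imaged in a chamber. Comparing the same culture before and after processing will show how much bending was introduced.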